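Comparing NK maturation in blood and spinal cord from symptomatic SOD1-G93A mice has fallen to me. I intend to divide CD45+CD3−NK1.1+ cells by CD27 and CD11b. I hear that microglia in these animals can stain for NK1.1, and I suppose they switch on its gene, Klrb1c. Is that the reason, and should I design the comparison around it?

It might be. The gene is reportedly upregulated, but autofluorescence or nonspecific binding could also produce the signal. What I can rely on is that one panel, at least, labels more microglia and other myeloid cells in diseased cord than in wildtype. Such cells could masquerade as mature CD27−CD11b+ NK cells. Since labs get different results, I will backgate both tissues, including wildtype controls, onto CD45, CX3CR1 and F4/80. Dumping CD11b would erase my mature subset. Whatever the cause, I will exclude myeloid events using those three markers and stage only NKp46-confirmed cells.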